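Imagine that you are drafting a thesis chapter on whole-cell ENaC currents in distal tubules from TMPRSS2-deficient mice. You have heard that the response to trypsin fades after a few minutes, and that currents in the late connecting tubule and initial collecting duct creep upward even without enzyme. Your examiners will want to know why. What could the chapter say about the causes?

You can state that trypsin activates incompletely cleaved surface channels, and that at 20 µg/ml the response usually peaks within 3–5 minutes. For the decline, offer channel degradation and sodium feedback inhibition only as possibilities. Say that the cause of the spontaneous rise is unknown.

Whatever the causes, late readings underestimate activation and drift inflates ratios. So check timing and drift in each segment and genotype, cycle amiloride, and divide the amiloride-sensitive current at a fixed early time, normally +3 minutes, by that at −1 minute. Subtract the mean ratio of matching mock-treated cells, and report that difference.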